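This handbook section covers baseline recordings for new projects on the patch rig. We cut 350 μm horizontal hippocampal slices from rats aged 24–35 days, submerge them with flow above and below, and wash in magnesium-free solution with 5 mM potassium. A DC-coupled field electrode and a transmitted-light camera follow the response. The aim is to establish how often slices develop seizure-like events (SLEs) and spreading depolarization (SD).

1. Set expectations by species and chamber, because these largely determine whether SD appears. Our rat slices should give SLEs about three quarters of the time, plausibly 50–90%, with little or no SD even from young animals. Mouse slices give SD about 80% of the time with two-sided flow and 20% with top flow alone. Borrowing mouse rates would badly overstate our SD yield.

2. Choose the outcome before ordering animals. With our standard preparation, make SLEs primary and log SD as an exception. To patch during spontaneous SD, switch to mice and retain two-sided flow. For rat SD, use a true interface chamber or focal potassium.

3. Perfuse at 5–7 mL/min and 32°C, and record in CA3 for a whole hour. In mice, first events take roughly 35 minutes and only about half of SDs reach CA1, so short or CA1 recordings undercount.

4. Classify by DC shift and optical spread, since both events start with similar bursts. SLEs are burst trains above 1 Hz. In mice, they last around 40 seconds, shift the potential by about −0.7 mV and brighten the subfields almost together by a few percent. SD gives about −3 mV and roughly 15% brightening that travels at 3–4 mm/min. Draw cutoffs from your own distributions.

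5. Score both events in every slice, because slices with SD tend to have fewer SLEs.

6. If SD never appears, run mouse slices with two-sided flow to check the rig. Report a 95% upper bound of about 3/n for n slices, noting that clustering by animal raises it.

7. Confirm these expectations locally. They come mainly from one laboratory and may shift with strain, recording site and SLE definition. Do not apply them to triggered SD or oxygen–glucose deprivation.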